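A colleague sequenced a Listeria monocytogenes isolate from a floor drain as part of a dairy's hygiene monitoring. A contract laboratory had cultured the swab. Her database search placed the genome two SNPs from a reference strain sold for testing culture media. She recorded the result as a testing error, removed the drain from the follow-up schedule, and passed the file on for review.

First ask the contract laboratory whether it holds that strain and handled it alongside the swab. Simultaneous handling makes contamination plausible, whereas absence makes it unlikely. Distance alone cannot decide, because a control strain's descendants may circulate almost unchanged. This is known for one Salmonella lineage, so check whether it applies here by looking for matching field isolates from independent laboratories that do not use the strain. Inspect the assembly too: engineered markers indicate laboratory origin, while newly acquired natural plasmids or prophages favour time outside. Restore the drain to follow-up, mark its source unresolved, and have a fresh swab tested elsewhere.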